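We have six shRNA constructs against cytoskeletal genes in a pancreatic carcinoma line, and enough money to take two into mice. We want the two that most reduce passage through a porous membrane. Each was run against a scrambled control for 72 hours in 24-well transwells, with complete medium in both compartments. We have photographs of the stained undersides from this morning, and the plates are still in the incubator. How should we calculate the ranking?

The usual ranking divides each construct's underside count by the control's, which rewards losing hold of the membrane just as much as failing to cross it.

Suppose N cells cross and a fraction f later detach. Ignoring division and death, the underside retains U = N(1 − f), while the lower well receives D = Nf. A small U could mean either small N or large f. Because cytoskeletal knockdowns can change f, normalizing to the control does not cancel it. Adding the equations does, giving N = U + D.

So measure D for every construct. Count viable cells pelleted from the lower medium, and add those on the ethanol-fixed floor. For each surface, total cells equal the mean field count times surface area divided by field area. The floor covers about 1.9 cm² and a 6.5 mm membrane about 0.33 cm², so summing raw fields would underweight the floor roughly sixfold.

Rank by U + D relative to control. Before committing animals, check viability and repeat with a nonlethal, division-blocking dose of mitomycin C. Even the corrected ranking does not establish an effect on metastasis.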